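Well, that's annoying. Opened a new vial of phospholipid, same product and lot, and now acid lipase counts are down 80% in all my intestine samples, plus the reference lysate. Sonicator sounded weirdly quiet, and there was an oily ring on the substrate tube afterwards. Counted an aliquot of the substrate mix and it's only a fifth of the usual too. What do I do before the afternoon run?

Remake the substrate once you've checked the sonicator, because it almost certainly didn't emulsify. The oily ring is your missing label, and a fifth of the input explains a fifth of the signal. Your samples and the new phospholipid are probably fine.

With the power off, check that the tip is tight and unpitted and the cable is seated. Then confirm the amplitude and test it in water, where it should hiss and churn as usual. If it's still quiet, borrow another probe sonicator, as a cleaning bath is unlikely to be enough.

Dry fresh lipids completely under nitrogen and sonicate at your usual volume, tip depth and settings. You want an evenly cloudy mix with no ring. Count aliquots from the top and bottom, and go ahead if both are within about 10% of normal, ideally after a quick blank and reference lysate. If the ring returns despite good sonication, suspect leftover solvent first, then try another phospholipid vial.

Keep the intestine samples frozen until the substrate passes, and postpone if it doesn't. Repeat the affected measurements rather than multiplying by five, since both substrate concentration and droplet surface changed.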